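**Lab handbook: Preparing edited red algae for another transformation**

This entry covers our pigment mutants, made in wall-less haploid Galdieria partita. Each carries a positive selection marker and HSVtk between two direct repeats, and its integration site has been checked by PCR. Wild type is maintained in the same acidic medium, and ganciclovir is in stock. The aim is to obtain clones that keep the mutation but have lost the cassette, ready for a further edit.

Drug choice becomes a problem in Cyanidiococcus, where ganciclovir only weakly inhibits CAT–HSVtk cells and 5-fluoro-2′-deoxyuridine is used instead. These mutants are Galdieria partita, in which ganciclovir works. Proceed with ganciclovir as usual.

1. Move the mutant into acidic medium without the drug used to select transformants. Cells that excise the cassette lose their resistance, so continued positive selection would remove them.

2. Add ganciclovir at the lab's established Galdieria concentration. HSVtk activates it in cells that retain the cassette, allowing the rare recombinants to take over.

3. Prepare an untreated mutant culture, and grow wild type both with and without ganciclovir. The untreated cultures show that the inocula are healthy, while treated wild type reveals any toxicity unrelated to the kinase.

4. If the strain or medium is new, include twofold steps around the usual dose. Choose one that kills marker-bearing cells and spares wild type, because that separation is what enriches for excision.

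5. Follow the normal Galdieria incubation schedule, and retain cultures that initially appear dead. Very few cells have recombined at the outset, and they need time to reach a visible density.

6. Isolate individual clones from the outgrowth. The surviving population may be mixed, and the next edit should begin from a single genotype.

7. Run PCR with primers flanking the insertion and with primers specific to the cassette, using the original mutant as a control. A flanking product of the predicted reduced size, together with no cassette product, confirms removal.

8. Test for restored sensitivity to the original selection drug before storing the clone. An inactivating HSVtk mutation allows survival in ganciclovir without excision, and the remaining resistance would spoil the next transformation.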